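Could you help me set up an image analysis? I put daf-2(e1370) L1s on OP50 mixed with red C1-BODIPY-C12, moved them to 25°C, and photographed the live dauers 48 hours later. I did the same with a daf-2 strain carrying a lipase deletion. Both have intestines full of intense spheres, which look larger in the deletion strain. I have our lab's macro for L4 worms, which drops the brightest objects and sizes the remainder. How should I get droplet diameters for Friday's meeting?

First, switch off the step that drops bright objects. It suits L4s, where fed dye lights up gut granules strongly and droplets weakly. In fresh daf-2 dauers, most of those intense spheres are the lipid droplets themselves, so the macro could erase your phenotype.

Next, confirm that identity on your microscope. Raise daf-2; glo-4 alongside daf-2, with dye from L1 because dauers cannot feed, and photograph both at 48 hours using one exposure. The glo-4 mutation eliminates gut granules. Should the spheres remain, go ahead and size them. Should they vanish, you were probably seeing granules and will need diameters from fixed, stained worms.

Also stain a fixed batch of both original strains with BODIPY. A real enlargement in the lipase mutant should show up there too. Keep harvest times equal, as droplets are largest at around 32 hours and a timing mismatch could mimic a genotype effect.

For Friday, present the diameters as those of "C1-BODIPY-C12-labelled lipid droplets in live day 0 dauers fed dye from L1", and say which controls are still pending.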